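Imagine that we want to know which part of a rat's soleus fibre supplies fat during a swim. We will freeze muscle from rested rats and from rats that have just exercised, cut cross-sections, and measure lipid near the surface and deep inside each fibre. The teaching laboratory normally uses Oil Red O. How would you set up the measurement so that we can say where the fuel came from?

Choose the dye first, and make it BODIPY 493/503, with Oil Red O on adjacent sections as a comparison. In the vastus lateralis of lean, sedentary young men, Oil Red O places close to half its signal at the fibre edge, and BODIPY only just over a quarter. Following moderate exercise, Oil Red O may register a clear loss only at the edge, while BODIPY registers one centrally as well. The reason is unresolved, and BODIPY is not proven unbiased, but it reveals more droplets and gives more repeatable content. Those are human findings, so we must check them in our rats.

Now to the bench. Cut 5 µm cryosections, and put rested and exercised muscle on the same slide. Fix for 1 hour in 3.7% formaldehyde, then permeabilise for 5 minutes in 0.5% Triton X-100. Label fibre type, and label laminin to mark the boundary. Apply BODIPY for 20 minutes in the dark.

Excite at 488 nm and collect at 570–650 nm. That is above the green peak, in a window where the signal is mostly triglyceride. Try to finish within a day, because repeatedly imaged sections can lose about a quarter of their droplet count in three days.

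Start with at least 13 fibres per type from each muscle. Divide each into a 5 µm outer band and a centre, apply uniform thresholds, and calculate 100 × stained area / region area. Record droplet density and size too. If you care specifically about the subsarcolemmal pool, try a 2 µm band and see whether the answer changes.

Test the interaction of region with time point, rested or exercised, because significance in just one region is not enough. Compare the effect with the coefficient of variation, 100 × SD / mean, for the same fibres in serial sections.

If surface fuel looks favoured only with Oil Red O, we will not conclude that swimming rats prefer it.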